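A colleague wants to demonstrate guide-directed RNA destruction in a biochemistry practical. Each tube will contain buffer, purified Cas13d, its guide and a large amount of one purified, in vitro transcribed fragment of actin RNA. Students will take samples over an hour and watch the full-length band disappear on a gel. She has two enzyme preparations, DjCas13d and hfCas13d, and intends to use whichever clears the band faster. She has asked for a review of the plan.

Her selection rule is sound. Choosing by potency causes trouble in a different setting, where an abundant transcript is silenced in cells and the other genes are then interpreted. In transfected 293FT and neuro-2A cells, DjCas13d typically changes hundreds of those genes, whereas hfCas13d changes far fewer. A small gain in knockdown would not justify that, so one would start with hfCas13d and check both against an untargeted reporter, given that the ranking is not consistent across labs.

Her tubes hold a single substrate RNA. There is no transcriptome to disturb and no cell to respond, and any further cutting of the substrate only helps the band disappear. Cleavage efficiency is exactly the property she needs, and she can compare it in the ordinary way.

1. Prepare a guide for each enzyme with the same spacer and the appropriate direct repeat.

2. Assemble each enzyme with its guide at matched concentrations in RNase-free reaction buffer containing magnesium.

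3. Include a tube without enzyme and, for each preparation, a tube without guide. These will reveal spontaneous breakdown or contaminating RNase.

4. Start the reactions by adding equal amounts of substrate, and incubate at 37 °C. Remove samples at 0, 5, 15, 30 and 60 minutes into a denaturing stop solution containing EDTA.

5. Run the samples on a urea polyacrylamide gel. Calculate the fraction remaining as the full-length band's intensity divided by its intensity at time zero.

6. Repeat the time course three times, and compare how long each enzyme takes to remove half of the substrate.

The plan is approved. She should give the class the faster preparation, provided its guide-free control leaves the band intact.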